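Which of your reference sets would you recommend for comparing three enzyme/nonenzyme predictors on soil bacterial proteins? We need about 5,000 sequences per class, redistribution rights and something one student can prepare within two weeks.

I would build the set from bacterial UniProtKB/Swiss-Prot entries, as I don't have reference sets of my own to supply. Its CC BY 4.0 licence allows redistribution with attribution, and two weeks is realistic for a student who can script.

Start with `reviewed:true AND taxonomy_id:2 AND fragment:false`, keeping proteins of about 50 to 1,000 residues. For enzymes, require a complete EC number and a catalytic activity annotation. For nonenzymes, require a known noncatalytic function, with no EC number, catalytic activity annotation or GO term under catalytic activity. Exclude uncharacterised proteins and ambiguous subunits of enzyme complexes, because a missing EC number alone is weak evidence.

Cluster with MMseqs2 at about 50% identity and 80% coverage, then sample one representative per cluster, matching the classes for length and phylum. Favour soil genera such as Bacillus, Streptomyces and Pseudomonas, but expect to draw more widely to reach 5,000 negatives. Cap large groups such as ribosomal proteins, and accept a smaller set before loosening the labels.

The main catch is that your predictors were probably trained on Swiss-Prot. Search against their training sets where available, and report results separately for sequences with no match above 30% identity. Do this early, because that subset may be small. Allow one week for filtering and clustering, and the second for checking about 100 labels per class, running the predictors and recording the release and queries. Compare sensitivity, specificity and MCC with paired bootstrap intervals.

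If soil origin matters more than label quality, use UniProt proteomes of soil isolates, accepting that most labels are themselves predictions. If time runs short, the published DEEPre or ECPred datasets include both classes, but check their redistribution terms and training overlap first.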